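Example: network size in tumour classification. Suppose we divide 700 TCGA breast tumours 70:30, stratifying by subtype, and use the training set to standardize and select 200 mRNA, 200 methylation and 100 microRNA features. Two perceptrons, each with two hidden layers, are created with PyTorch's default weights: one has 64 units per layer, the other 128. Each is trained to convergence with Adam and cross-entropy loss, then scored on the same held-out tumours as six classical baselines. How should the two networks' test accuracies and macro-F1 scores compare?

We have about 490 training tumours, 210 test tumours and 500 inputs. The networks carry roughly 36,000 and 81,000 parameters, so both have ample capacity to fit the training set. Their performance should be limited mainly by sample size and ambiguous subtype boundaries.

What differs besides width? Each gets its own random starting weights. However, PyTorch scales these to each layer's input count, and shallow networks trained to convergence on standardized features usually reach similarly good solutions. We might see roughly one or two accuracy points of variation between seeds, enough to swap a close ranking but unlikely to create a large gap.

Does sharing a test set cancel sampling error? It largely does, since both networks will miss many of the same borderline tumours. Cancellation is weaker for macro-F1, where one or two changed calls in a rare subtype can move the average by a couple of points, while each moves accuracy by only half a point.

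We should expect similar scores, roughly within one to three points in accuracy and a few points in macro-F1, with no dependable advantage for 128 units. A narrow win by either network is effectively a tie.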